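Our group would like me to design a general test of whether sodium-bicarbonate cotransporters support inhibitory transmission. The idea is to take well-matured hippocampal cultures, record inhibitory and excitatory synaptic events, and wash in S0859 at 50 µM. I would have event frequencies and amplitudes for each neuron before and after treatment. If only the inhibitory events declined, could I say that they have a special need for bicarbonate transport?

A quick write-up would mistake the drug's GABA-A block for proof that inhibitory synapses need the transporters. I already know those events will vanish within minutes at this dose in these cultures. Even directly applied agonist responses are strongly suppressed. Whether that happens at the receptor or through altered ion gradients is unknown, so their disappearance cannot settle my question.

Surviving excitatory events would not settle it either. They seem to escape the block, though on thin evidence, and my own traces would have to confirm that.

I will therefore compare embryonic cultures from NBCe1 knockout mice and their wild-type littermates, remembering that a lack of difference leaves other isoforms in play.

Should I try less drug or another preparation, I must check for the block there. That means measuring focal responses to 30 µM isoguvacine, under 1 µM tetrodotoxin, before and during my intended exposure. Only steady responses together with matching independent evidence would justify crediting the transporters. The 50 µM experiment comes off my plan.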